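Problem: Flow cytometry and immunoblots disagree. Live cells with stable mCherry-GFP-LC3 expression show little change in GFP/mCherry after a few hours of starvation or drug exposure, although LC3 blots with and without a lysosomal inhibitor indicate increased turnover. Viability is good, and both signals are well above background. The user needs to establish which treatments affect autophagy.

The likely cause is that both colours are falling together. GFP is quenched on reaching an acidic lysosome, and mCherry is degraded afterwards. Early losses can each be around a fifth, so division removes most of the effect. It can similarly hide an inhibitor that raises both. The essential remedy is to score each colour independently against a matched control.

1. Establish a line expressing mCherry-GFP without LC3, and expose it to everything the reporter receives. Nonspecific shifts of several percent matter at this scale.
2. Follow starvation over time and choose an early point when both signals have dropped beyond replicate scatter. Try six hours first. Use live cells throughout, because fixed lysosomes lose their acidity.
3. For every line and colour, find F = treated median / same-plate vehicle median.
4. Apply the correction R = F(reporter) / F(control).
5. Calculate autolysosome formation as 1 − R(GFP) and degradation as 1 − R(mCherry). Scores above zero mean activation, and scores below zero mean inhibition.
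6. Graph formation against degradation, drawing cutoffs from vehicle variation in at least three independent experiments.
7. Identify possible inducers by GFP loss. If mCherry also falls, complete flux is supported. Otherwise, degradation may be delayed or limiting.
8. Run a dose series, since the best dose for formation may do nothing for degradation.

To validate the result, confirm that bafilomycin A1 largely blocks both losses and that brief proteasome inhibition does not. In separate cells, use GFP-Rab7 turnover and LysoTracker to find doses that spare general endolysosomal activity. Blot hits for LC3 with and without bafilomycin. Compare fed and starved cells with their respective controls, as drug effects can reverse.

Evidence across laboratories is inconsistent, and separate scores have not been proved superior to per-cell ratios. Inspect your own red channel. If it holds steady under your treatments, the ratio remains useful.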